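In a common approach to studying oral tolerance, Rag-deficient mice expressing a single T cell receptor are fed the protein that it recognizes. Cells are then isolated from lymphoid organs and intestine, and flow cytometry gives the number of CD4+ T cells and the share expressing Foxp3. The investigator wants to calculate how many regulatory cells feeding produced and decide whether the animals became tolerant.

Every Treg count after feeding includes whatever that tissue would have held anyway. In ovalbumin-naive, Rag-deficient DO11.10 mice, this background is essentially zero in thymus and low in spleen, yet its intestinal frequency can exceed wild type, which is roughly 10–30% in lamina propria. Cross-reactive food or microbial antigen, encountered amid TGF-β and retinoic acid, is the likely cause.

For tissue t and diet d, write the count as F(t,d) = B(t,d) + E(t,d), where B is background and E is the net effect of feeding. Equating F with E assumes that B is zero. The design follows from dropping that assumption.

1. Because B depends on tissue, measure untreated mice in every compartment of interest. This matters most. The evidence concerns one receptor and laboratories disagree, so only your own controls establish B.
2. Because B depends on diet, compare chow with purified casein food, ideally from before weaning. Give each antigen-fed group a control on the same base diet. Expect purified food to reduce B without eliminating it.
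3. Because denominators change, calculate each count as total CD4+ T cells × Foxp3+ fraction. Estimate E as mean F minus mean B, and report percentages alongside it.
4. Characterize B by confirming the transgenic receptor, absence from the thymus and reduction on purified food. Helios, Neuropilin-1 and Treg-specific demethylation can all mimic thymic origin. CD101 is enriched on background cells but is only supporting evidence.
5. Because E combines conversion and expansion, isolate conversion by depleting Tregs through a Foxp3-driven diphtheria toxin receptor and confirming their loss before feeding. Alternatively, transfer sorted naive Foxp3-negative cells into congenically marked hosts.
6. Because counts do not measure protection, challenge fed and control animals with antigen and compare inflammation, for example in skin. Background Tregs can be present in an animal that is not tolerant.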